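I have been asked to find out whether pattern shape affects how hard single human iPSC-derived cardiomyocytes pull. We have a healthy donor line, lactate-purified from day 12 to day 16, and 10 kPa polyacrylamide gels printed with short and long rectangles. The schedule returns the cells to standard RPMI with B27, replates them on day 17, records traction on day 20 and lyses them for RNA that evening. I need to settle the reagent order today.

Does the medium need changing? Returning to glucose becomes a concern when isolated cells are followed on gels for weeks. They tend to look larger and stronger around day 20, then weaken and die sooner, especially on stiff gels. For a run to day 40, I would keep them in the glucose-free lactate medium after purification.

These cells, though, are lysed on day 20. The later decline has no time to develop, and glucose medium is adequate for one measurement at that age. I will order the usual RPMI and B27 and follow the schedule.

Both shapes will get the same medium and feeding times. I will pace at 1 Hz, confirm that each cell follows, and compare geometric mean forces within each differentiation, since forces are roughly lognormal. I will also name the medium in my report, because it affects absolute force.

Labs disagree about these medium effects, and the evidence is narrow, so it is worth checking attachment and beating in our own line before recording. Otherwise, the plan can go ahead.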